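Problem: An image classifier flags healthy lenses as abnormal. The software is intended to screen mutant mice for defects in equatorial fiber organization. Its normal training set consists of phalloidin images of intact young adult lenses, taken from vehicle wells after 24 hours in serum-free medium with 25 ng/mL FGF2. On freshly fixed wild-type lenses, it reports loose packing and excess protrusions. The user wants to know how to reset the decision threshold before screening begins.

**Likely cause:** The training images do not show normal anatomy. FGF2 at 5–25 ng/mL dampens basal protrusions and squeezes the tips together, despite being well below explant differentiation doses. Relaxing the threshold would keep that error and could let real mutants pass.

**Check:** Register cultured and fresh images at the equatorial fulcrum. Healthy tissue has smooth hexagonal bases on its youngest fibers and posterior lamellipodia on slightly older ones. Compressed tips and lost lamellipodia in the training set point to excess FGF2.

**Fix:**

1. Retrain on fresh wild-type lenses if the screen will use fresh tissue.
2. If culture is required, rebuild the set with 1 ng/mL FGF2, which is enough for 24 hours. Removing it altogether produces spikes and stress fibers.
3. If a mismatch remains, run 0, 0.5, 1 and 5 ng/mL and adopt the dose most like fresh tissue.
4. Set the threshold afterward, using separate lenses.

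**Caution:** The dose guidance is approximate and mainly visual. Even 1 ng/mL may reduce lamellipodia, so validate each FGF2 batch against fresh lenses.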